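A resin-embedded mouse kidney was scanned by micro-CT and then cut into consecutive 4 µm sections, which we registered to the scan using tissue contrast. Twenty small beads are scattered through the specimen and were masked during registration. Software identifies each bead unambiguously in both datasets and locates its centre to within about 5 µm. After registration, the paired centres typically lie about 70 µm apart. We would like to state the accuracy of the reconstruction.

The distance between paired points reflects both the registration and the way the points were found. Let a be a bead's measured centre in the scan, h its measured centre in the sections, G the true section-to-scan mapping and T the estimated one. Adding and subtracting G(h) gives

T(h) − a = [T(h) − G(h)] + [G(h) − a].

The first bracket is the registration error we want, and the second comes from locating the points. That second term causes trouble when an expert judges anatomical landmarks by eye. She may consistently choose the wrong spot or section, and her error can exceed the algorithm's. A simulated stack with known transforms is then needed to tell them apart.

Here the points are independent fiducials, located to about 5 µm in each dataset. Even if the two localisation errors reinforce each other, the second bracket is only about 10 µm long. By the triangle inequality, a measured 70 µm therefore implies a registration error of roughly 60 to 80 µm. The ordinary target registration error answers the question, and no simulation is needed.

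1. Express both sets of centres in micrometres, using the pixel size, section spacing and scan voxel size.
2. Apply the existing T to every section centre. Keep the beads out of any refitting, so that they remain an independent test.
3. Compute the 3D distance |T(h) − a| for all twenty beads.
4. Report the median, spread and maximum as target registration error, together with the localisation accuracy.
5. Plot the distances by position and inspect the overlays around the largest, looking for folds, tears or local misalignment.

The reconstruction can be described as typically accurate to about 70 µm at the beads. Regions far from any bead are less directly tested, so show where the beads lie.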